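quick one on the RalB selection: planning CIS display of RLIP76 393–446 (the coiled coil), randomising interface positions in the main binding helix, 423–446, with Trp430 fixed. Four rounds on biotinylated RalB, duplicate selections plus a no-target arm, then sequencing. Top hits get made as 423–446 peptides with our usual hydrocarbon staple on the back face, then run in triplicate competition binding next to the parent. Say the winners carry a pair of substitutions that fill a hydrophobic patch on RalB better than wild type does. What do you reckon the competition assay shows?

I'd expect the stapled winners to compete better than the stapled parent, with curves shifted to lower concentrations and lower fitted Kd values.

What could undo that is the change of scaffold. You're selecting in a coiled coil and testing one helix, so a substitution that won by improving packing against the other helix, or that needed that helix to position it, might lose its advantage in the peptide. For that to be the explanation, though, the gain would have to depend on the part you're removing.

Your pair gains by filling a hydrophobic patch on RalB directly. Both residues lie within 423–446, so they go into the peptide along with the Trp430 anchor. The staple takes over much of the second helix's job of holding that segment helical, and on the back face it should leave the new contacts free to form. Dropping the other helix may cost some absolute affinity, but the parent peptide pays that cost too, so it largely cancels in your side-by-side comparison.

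So I reckon the improvement carries over. The fold change needn't match that in the full domain, and I wouldn't put a number on it from enrichment alone, but the peptides carrying the pair should displace the probe at lower concentrations and come out as tighter RalB binders than the parent.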